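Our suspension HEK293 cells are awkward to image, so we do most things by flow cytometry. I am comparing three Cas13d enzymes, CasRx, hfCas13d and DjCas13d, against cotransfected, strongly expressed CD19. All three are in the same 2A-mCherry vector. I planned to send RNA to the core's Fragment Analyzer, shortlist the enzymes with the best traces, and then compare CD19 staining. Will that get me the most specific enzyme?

Drop the shortlisting step, because it could remove your best candidate. Ribosomal fragments sometimes appear with hfCas13d even though it largely spares the transcriptome, and DjCas13d can give flawless traces while shifting hundreds of genes. Your vector's mCherry is a better witness, since no guide targets it.

Transfect all three enzymes in triplicate with matched CD19 and non-targeting spacers on their own direct repeats. At 48 hours, record CD19 and mCherry at fixed detector settings. Gate on live single cells without requiring mCherry positivity, or you will exclude the cells that lost most signal.

Subtract untransfected background from mean mCherry, then divide each enzyme's targeting value by its non-targeting value. Among enzymes with similar CD19 knockdown, take the ratio nearest one, checking the enzyme-by-guide interaction in a two-way ANOVA.

Compare protein levels through a shared tag in the control cultures. Unless the dirtier enzyme is already less abundant, titrate it down with filler DNA and retest. Validation of this ranking is still narrow, so use RNA-seq for a close or costly decision.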